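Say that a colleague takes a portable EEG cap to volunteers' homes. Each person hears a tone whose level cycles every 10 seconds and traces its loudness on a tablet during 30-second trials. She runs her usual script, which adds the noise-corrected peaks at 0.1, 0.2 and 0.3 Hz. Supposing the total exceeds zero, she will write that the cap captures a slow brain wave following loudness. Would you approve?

I would ask for a reanalysis. Continuous rating adds weak harmonics to this kind of recording, whereas the tone yields no consistent fundamental once transients are gone. Her total could be positive without the wave she describes.

She should first repeat the sounds with the tablet put away, aiming for 15 trials per condition. All recordings need transient removal, because the frontal deflection that accompanies each rise during rating could affect even 0.1 Hz. Calling a trial x, she should take its 0.5-second moving mean, m. Running m through a 2-second median filter and then a Gaussian (full width at half maximum, 1 second) gives g. The cleaned trial is x − m + g.

A reasonable score is then mean log power at 0.1 Hz, less the average of the bins 1/30 Hz to either side, at Cz and nearby electrodes. Harmonics that appear only with tracing belong in a separate result. If tracing changes the fundamental, she should score the tablet-free runs.

Unless that score reliably exceeds zero across volunteers, her report should say that no reliable slow response was detected.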